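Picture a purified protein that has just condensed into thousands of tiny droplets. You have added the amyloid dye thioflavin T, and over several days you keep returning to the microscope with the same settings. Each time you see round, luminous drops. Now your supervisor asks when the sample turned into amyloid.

You might answer that it never did. But droplets can glow from birth and look no different while fibrils form, so waiting for brightening could mean waiting forever. We don't know how common that is, which is why you check. Record the dye's fluorescence from the whole sample, starting at mixing. Subtract the blank and, if there is a sustained rise, find the time halfway up from the starting signal to the plateau. Give your supervisor that half-time once electron microscopy shows unbranched fibrils that the fresh sample lacked.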